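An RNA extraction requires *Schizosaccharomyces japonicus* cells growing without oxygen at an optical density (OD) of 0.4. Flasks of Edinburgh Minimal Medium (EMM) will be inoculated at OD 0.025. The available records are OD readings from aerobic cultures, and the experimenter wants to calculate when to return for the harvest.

After a lag, exponentially dividing cells follow OD = starting OD × exp[μ(t − lag)]. Rearranging gives t = lag + ln(target OD/starting OD)/μ. Here that means the lag plus four doublings, each lasting ln(2)/μ.

Borrowing μ from aerobic records is tempting. This species uses hopanoids in place of sterols, needs no sterol supplement, and can approximately match its aerobic rate in anoxic EMM at 37 °C. But the equation assumes sustained growth, and laboratories differ on whether EMM provides it. Evidence for failure is thin, and neither temperature nor any other explanation has been tested. Thus μ must come from your own pilot.

Nor can it come from the first oxygen-free flask, where inherited sterols and unsaturated fatty acids support early divisions. The procedure follows from these two constraints.

1. Grow separate overnight cultures in air at 30 °C in EMM and yeast extract with supplements (YES).
2. Transfer each to matching, oxygen-purged medium inside the chamber, and let it complete exponential phase.
3. Use those cells to seed pilot flasks at the intended temperature. Run aerobic counterparts too.
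4. Carry *S. pombe* through the anaerobic passages. A few divisions are expected, but persistent growth suggests stray oxygen.
5. Compare the curves. Growth in aerobic EMM and anaerobic YES without growth in anaerobic EMM implicates the medium under your conditions.
6. In that event, use YES or the tested defined recipe. To yeast nitrogen base without amino acids, add 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Retain the supplements even for prototrophs.
7. In the successful medium, after its own anaerobic preculture, measure lag and plateau and fit ln(OD) against time for μ. Apply the equation only if OD 0.4 falls within exponential phase.

Anoxia changes cell dimensions, so count cells as well if the extraction needs precise numbers.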